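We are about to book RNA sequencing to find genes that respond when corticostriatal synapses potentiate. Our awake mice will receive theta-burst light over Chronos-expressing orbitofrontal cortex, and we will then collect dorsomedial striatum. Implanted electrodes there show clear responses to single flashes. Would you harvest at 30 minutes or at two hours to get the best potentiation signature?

Establish that there is potentiation before choosing, or you may sequence the effects of stimulation alone. Although slice protocols do work in some awake preparations, your pathway will probably look like controls after theta-burst or 5 Hz. Expect pronounced depression after five minutes of 60 Hz. Data are few, cover only tens of minutes, and differ among labs, so run those three beside a group given only test pulses. Record a 30-minute baseline, continue until your intended harvest, and subtract that group's percentage change from each protocol's. If only depression appears, reframe the sequencing question.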